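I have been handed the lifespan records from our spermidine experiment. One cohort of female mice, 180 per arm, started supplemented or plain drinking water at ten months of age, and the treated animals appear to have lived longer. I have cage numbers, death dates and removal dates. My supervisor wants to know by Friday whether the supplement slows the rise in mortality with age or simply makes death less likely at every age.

I should report the survival benefit and leave the supplement unclassified until an independent cohort has been run. The Cox hazard ratio and Kaplan–Meier curves go first.

It is tempting to fit h(t) = a·exp(bt) and name whichever parameter changes significantly. But log HR(t) = Δlog(a) + Δb·t, so the two can compensate, and extra early deaths among treated mice can pass for slower aging. Another cohort could repeat the hazard ratio yet divide it quite differently. Even a cage bootstrap cannot see that variation.

I'll still fit this Gompertz model, counting from treatment onset, and give a and the doubling time, ln(2)/b, with intervals, as descriptions of these mice. To probe fragility, I'll overlay fitted and observed curves, refit with delayed entry, and censor the longest lives.

Once we have a repeat, I'll fit it separately and calculate z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), then do the same for baseline. A label needs effects of similar direction and size, however small Friday's P value is.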